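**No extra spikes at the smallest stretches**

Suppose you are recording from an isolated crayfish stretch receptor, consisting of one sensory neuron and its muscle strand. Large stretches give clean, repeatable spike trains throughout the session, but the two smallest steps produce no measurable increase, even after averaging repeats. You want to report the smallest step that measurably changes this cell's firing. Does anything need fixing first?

Nothing here indicates a fault. A flat electrode record needs further checking where dozens of similarly tuned axons converge, as in a fly olfactory glomerulus. There, imaging terminal calcium can reveal weaker responses, probably by pooling axons. Your preparation contains one neuron, and you are already measuring its spikes, which are the quantity of interest. Compare counts during each step with counts in an equal resting window. Mark the two smallest steps "not detected", with confidence intervals, and report the smallest step that reliably raises the count.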